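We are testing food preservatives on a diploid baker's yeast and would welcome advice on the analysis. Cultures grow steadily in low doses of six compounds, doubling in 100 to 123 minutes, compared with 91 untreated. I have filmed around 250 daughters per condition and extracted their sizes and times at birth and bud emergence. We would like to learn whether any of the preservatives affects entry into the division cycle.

Most people would start by plotting size at budding for each compound. However, a slowly growing daughter ordinarily keeps the G1 duration typical of its birth size and simply buds smaller. A preservative that only slows growth would seem to release a G1/S brake, while one that also postpones budding might seem to leave the transition alone.

Measure the effect in minutes. Use cells born at least 100 minutes before imaging ended, and lay ten equal-width bins across the overlap of the treated and untreated central 80% of birth sizes. Calculate treated minus untreated median G1 duration per bin, and report the average. Positive values mean postponement. Merge the bins' rank-sum P values using Fisher's method, start at a 0.001 threshold, and require a shift beyond those between untreated replicates. Unchanged timing with less volume gained points to growth inhibition alone.

The timing rule rests on nutritional slowing, so it may not carry over to preservatives. First confirm that your untreated strain's duration-versus-birth-size curves overlap on carbon sources spanning 91–123 minutes. Follow up hits with a Start reporter, since a compound could affect bud emergence itself.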